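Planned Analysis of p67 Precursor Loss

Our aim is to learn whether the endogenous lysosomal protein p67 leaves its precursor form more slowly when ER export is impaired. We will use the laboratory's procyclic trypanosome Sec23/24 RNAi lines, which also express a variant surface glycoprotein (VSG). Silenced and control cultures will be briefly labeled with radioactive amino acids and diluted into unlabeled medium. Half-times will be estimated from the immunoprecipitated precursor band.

Add cycloheximide to silenced and control cultures at the moment of dilution. Without it, labeled VSG in these lines rises for around 30 minutes, hiding early loss, and endogenous cargo such as p67 can do likewise. Persistent incorporation of label is the likeliest reason.

We will begin at 50 µg/mL, within the usual range, and total all p67 forms in cells and medium at 0, 10, 20 and 30 minutes. A growing total would persuade us to revise that dose. Absent such growth, we will fit precursor half-times from the drug-containing chases.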